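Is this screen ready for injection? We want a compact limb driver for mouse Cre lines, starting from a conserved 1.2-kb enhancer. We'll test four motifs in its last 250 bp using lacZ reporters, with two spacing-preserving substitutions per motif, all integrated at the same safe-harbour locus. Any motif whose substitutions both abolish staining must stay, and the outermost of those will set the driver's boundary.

Best answer: People will ask about position effects, but your shared integration site takes care of that comparison. My concern is that you are deciding what can be cut away by testing what can be corrupted. In a cooperating group, a defective member may do more harm than a missing one.

A limb enhancer can go silent under several substitutions at a site and still work once that end is removed, possibly because a malformed protein complex disables the remainder. If yours behaves that way, your rule will retain DNA that the driver could do without.

Add two nested truncations, say of 150 and 300 bp, alongside the full enhancer. Score expressing embryos out of all transgenics, with pattern and strength in each limb, and set your boundary from those results.

Where a truncation works despite losing a supposedly essential motif, hold off labelling that motif. Flip 50–80 bp around it, with and without the substitution. If both versions express, local disruption is favoured. Before calling it inert, especially if flipping restores nothing, mutate its neighbours singly and together with it. A rise or return of staining would suggest that you trimmed off an activator and a repressor as a pair.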